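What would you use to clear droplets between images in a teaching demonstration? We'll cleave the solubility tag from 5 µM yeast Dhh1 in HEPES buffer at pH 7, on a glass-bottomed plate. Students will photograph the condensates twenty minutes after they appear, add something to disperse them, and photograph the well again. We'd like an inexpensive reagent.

Material that sits between preparation and use can change, given time and molecules free to react. Drug traces, for instance, are lost from untreated air filters during sampling, probably by degrading there. Among P-body proteins, condensates become harder to dissolve over a day, probably by maturing, and those of Edc3 and Pat1 resist salt from the outset, calling for early arginine.

You would have that trouble with old droplets or a salt-resistant protein. Yours will be twenty minutes old and made of Dhh1, whose condensates are known to be disrupted by sodium chloride.

Use ordinary salt. Make a concentrated NaCl stock in the same buffer, have the students mix it in stepwise until the droplets disappear, and then take the second photograph.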